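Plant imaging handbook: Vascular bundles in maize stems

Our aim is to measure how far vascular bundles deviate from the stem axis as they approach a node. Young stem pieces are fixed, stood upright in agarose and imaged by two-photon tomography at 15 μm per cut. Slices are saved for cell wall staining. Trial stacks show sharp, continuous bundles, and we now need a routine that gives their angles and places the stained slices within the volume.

These volumes are assembled from planes that are each exposed by a fresh cut and stitched separately. Neighbours may agree within 20 μm while the ends differ by a few hundred microns, mostly in one direction. A creep of 2 μm per cut makes an upright bundle lean almost 8°. Registering on bundles removes true lean along with false, so the block needs a reference of known shape.

1. Stir fluorescent agarose beads of about 90 μm into the embedding medium. Each sphere spans several slices and has one lateral centre throughout. Choose beads visible in both microscopes used for block and slices. Aim for a few hundred per plane, with at least 20 for affine registration, because accuracy collapses when they are scarce.
2. Segment beads in the stitched planes, for instance with a U-Net and watershed. Fit radially symmetric profiles for centre, uncertainty σ and radius. Discard bad fits and unlikely sizes, which may be debris.
3. Link nearest neighbours in consecutive planes, keeping beads found in two or more physical sections, since these bridge a cut.
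4. For bead b in planes i and j, define r = (x_bi − x_bj) − (d_i − d_j). Set one offset d to zero and obtain the rest simultaneously by minimising Σr²/(σ_bi² + σ_bj²). Repeat for y. This is the essential step, because it measures movement independently of anatomy.
5. Subtract the offsets to undo the shear. A bundle's y–z angle is arctan[(Δy − Δd_y)/Δz].
6. Identify stained slices by bead pattern, as they may be flipped or out of order. Align roughly, then fit affine transforms from their bead centres to the corrected volume.
7. Plot offsets and uncertainties against depth, and verify that withheld beads do not lean. Compare any trend with blade travel. Blade pushing is an unproven explanation, and the drift size comes from a single instrument.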